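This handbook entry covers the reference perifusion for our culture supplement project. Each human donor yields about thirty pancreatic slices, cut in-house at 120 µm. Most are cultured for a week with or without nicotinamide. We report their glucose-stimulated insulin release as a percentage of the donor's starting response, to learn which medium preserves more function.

Most people would perifuse immediately, but cutting temporarily suppresses the glucose response, inflating every later percentage.

1. Culture reference slices for about 24 hours first, because washout alone appears insufficient.
2. Use coated, gas-permeable dishes at 30 °C, because submerged transwells can starve the core of oxygen.
3. Wash and perifuse as usual, dividing each fraction's insulin by mean basal insulin. Compare curve areas within donors, since donors differ widely.
4. When tissue allows, also run adjacent slices on cutting day to check the benefit, because support for this timing is limited.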